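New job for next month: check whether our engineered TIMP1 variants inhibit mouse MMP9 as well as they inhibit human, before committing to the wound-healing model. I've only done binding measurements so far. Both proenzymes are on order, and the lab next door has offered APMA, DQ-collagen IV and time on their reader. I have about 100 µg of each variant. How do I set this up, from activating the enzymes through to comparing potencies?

I'd measure potency with a quenched MMP peptide substrate or DQ-gelatin, which both enzymes cleave. The DQ-collagen IV you've been offered is human collagen, and active mouse MMP9 may give no signal on it, leaving you nothing to inhibit. That isn't firmly established, so if you want it for confirmation, first check that each uninhibited enzyme at 1 nM rises clearly above the blank over three hours.

Activate each proenzyme at about 100 µg/mL with 1 mM APMA (a toxic mercurial) at 37°C in 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. Sample at 1, 2, 4 and 24 hours, since the species may peak at different times, then freeze single-use aliquots at peak activity. Titrate both against wild-type TIMP1 to find their active concentrations.

In black plates, preincubate 0.2 to 0.5 nM active enzyme with twelve twofold dilutions of each variant, starting near 50 nM, for an hour at 37°C. Check once that a longer incubation doesn't increase inhibition. Add 5 to 10 µM peptide and read for 30 to 60 minutes, at about 320/405 nm for Mca substrates. If their reader lacks those wavelengths, use 25 µg/mL DQ-gelatin at 485/530 nm, starting at 0.25 nM human or 1 nM mouse enzyme. Include substrate blanks, uninhibited enzyme and wild-type TIMP1, with both species on each plate. A few micrograms per variant will cover three independent runs.

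Fit initial rates to the Morrison equation and compare mouse-to-human Ki ratios, since IC50s near the enzyme concentration can make different inhibitors look identical. Agreement within about threefold would satisfy me, provided your wound dose comfortably covers the difference.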